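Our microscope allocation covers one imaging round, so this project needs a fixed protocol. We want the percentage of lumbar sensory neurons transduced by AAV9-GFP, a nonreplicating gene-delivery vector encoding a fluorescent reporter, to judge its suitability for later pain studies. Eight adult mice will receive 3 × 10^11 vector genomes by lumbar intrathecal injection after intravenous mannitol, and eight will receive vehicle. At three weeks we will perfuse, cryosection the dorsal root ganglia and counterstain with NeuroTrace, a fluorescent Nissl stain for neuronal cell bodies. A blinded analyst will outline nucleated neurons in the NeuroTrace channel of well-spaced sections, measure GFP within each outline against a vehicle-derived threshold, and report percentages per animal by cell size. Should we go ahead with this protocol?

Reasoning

The percentage we want is a fraction, so we need to trust both the GFP call and the set of neurons being counted. Sensory neurons contain autofluorescent material, but the vehicle threshold accounts for that. GFP in neighboring fibers could spill into an outline, although a thin rim contributes little to the mean over a whole cell body. Large neurons also appear in more sections than small ones, but requiring a nucleus, spacing the sections and reporting by size remove most of that bias.

The counting stain needs more thought. NeuroTrace largely labels ribosomal RNA in the rough endoplasmic reticulum, and outlining from it assumes that transduced and untransduced neurons are equally visible. Here we are delivering a substantial dose of an efficient vector into the fluid around the sensory roots. Heavy transgene expression can stress sensory neurons, and stressed neurons disperse or lose their Nissl substance. The brightest GFP cells could therefore be the faintest in the channel we use to find them.

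Would that change the answer? Suppose 60 of 100 neurons are transduced and a third of those are too pale to outline. We would report 40 of 80, or 50 percent, with the error concentrated in whichever size class expresses most. Blinding would not help, and vehicle animals could not reveal the omission. We would also overlook a sign of neuronal stress that matters for pain studies.

We should go ahead with one change to the counting. Substantial fading is plausible, though far from certain, and we cannot image again. In the same round, we should add a nuclear stain and an antibody to a neuronal protein such as beta-III tubulin, in separable channels, and outline from those with GFP hidden. We should then overlay GFP and NeuroTrace to check for missed or Nissl-pale neurons, reporting their frequency alongside the percentages. The dosing, timing and per-animal analysis can stay as planned.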